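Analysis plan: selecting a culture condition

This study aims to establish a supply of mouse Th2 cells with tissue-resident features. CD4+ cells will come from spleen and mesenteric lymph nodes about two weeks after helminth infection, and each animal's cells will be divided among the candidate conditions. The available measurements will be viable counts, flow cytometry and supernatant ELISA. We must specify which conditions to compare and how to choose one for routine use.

The lead condition will be 100 U/mL human IL-2 plus 25 ng/mL mouse IL-33, without T cell receptor stimulation, IL-4 or anti-IFN-γ. Total CD4+ cells will be seeded at 0.5 million/mL in complete RPMI in uncoated wells and harvested on day five.

Conventional polarization, with and without IL-33, will serve only as a control, alongside IL-2 alone. In cells primed by infection, anti-CD3/CD28 depresses ST2+ frequency and yield, and IL-33 does not overcome the loss. An optional arm will supplement the lead condition with both IL-25 and TSLP at 25 ng/mL each, because neither helps singly.

The primary endpoint will be the viable count multiplied by the GATA3+ST2+FOXP3− fraction, compared within each mouse. Ranking by growth or GATA3 could reward cultures that lack the desired cells. Secreted amphiregulin, increased CCR8 and a KLRG1+ subset will support identity.

Support for this approach is limited to Heligmosomoides polygyrus, so the controls will be repeated for any other infection. We will call the product tissue-resident-like, since its ability to establish residence is unproven.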